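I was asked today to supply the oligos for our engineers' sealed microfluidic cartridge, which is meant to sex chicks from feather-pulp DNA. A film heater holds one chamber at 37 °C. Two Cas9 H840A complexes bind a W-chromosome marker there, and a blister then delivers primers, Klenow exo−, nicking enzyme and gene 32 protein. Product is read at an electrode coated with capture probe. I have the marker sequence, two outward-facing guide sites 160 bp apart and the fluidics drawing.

My first question is whether anything strips Cas9 off before copying begins. The drawing shows no such step, so I should expect what happens in a tube: Klenow apparently runs into the second complex and stops at its border.

That rules out my instinct to match the flaps and balance overall melting temperatures. A strand cut short there has no partner for the other primer's flap segment. Only bases reaching into the region between the complexes can anneal, and they must do so against gene 32 protein. If they fail, I get linear copying, and females could read as males however good the electrode is.

So I'll write a nicking-site tail, add the 16 bases complementing the flap up to its PAM-distal end, and leave those untuned. Then I'll keep going inward, probably 15–25 bases, until this last stretch alone exceeds 50 °C by nearest-neighbor calculation. Both primers must pass.

That figure is only an empirical guide. If the chamber runs off temperature or the engineers swap polymerases, I'll test a ladder of overhang lengths on known hen DNA.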